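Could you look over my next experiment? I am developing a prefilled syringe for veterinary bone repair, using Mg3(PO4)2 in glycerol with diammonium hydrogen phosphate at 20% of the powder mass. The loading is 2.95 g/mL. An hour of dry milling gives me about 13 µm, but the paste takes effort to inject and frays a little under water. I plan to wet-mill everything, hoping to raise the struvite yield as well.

Please keep most of that powder as it is. Milling it all is unlikely to increase conversion, could roughly double the injection force, and may leave almost no struvite. Your paste has to draw in its water, and fines probably choke that supply, favouring the less hydrated dittmarite even in small defects.

Wet-mill just a portion in ethanol to 3–4 µm, then dry it. Prepare pastes in which none, an eighth and a quarter of the Mg3(PO4)2 is fine, leaving your salt level and loading unchanged. I would expect the quarter blend to inject much more easily and hold together better.

Record plateau force through your actual syringe, since all three may empty completely. Immerse samples at 37 °C, and refine struvite, dittmarite, newberyite and residual powder on days three and seven. Extra soaking may add struvite without clearing the dittmarite. Take the smallest addition that handles well, trusting your own measurements because few blends have been characterised.

Finally, repeat the tests on stored syringes, which can stiffen severalfold within about a month. Dry ingredients and moisture-tight packaging may help.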